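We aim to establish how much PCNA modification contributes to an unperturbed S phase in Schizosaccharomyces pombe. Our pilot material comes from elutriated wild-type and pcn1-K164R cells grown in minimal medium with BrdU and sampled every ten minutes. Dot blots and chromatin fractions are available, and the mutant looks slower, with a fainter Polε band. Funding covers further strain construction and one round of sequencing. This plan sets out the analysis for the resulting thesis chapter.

The decisive step is to remove the ligases while leaving PCNA's sequence intact. The pilot comparison alone would overstate the role of modification, because rad18Δ leaves bulk progression nearly normal and neither rad18Δ nor pli1Δ detectably reduces bound Polε. We will describe the pilot only as showing that the allele impairs replication and is probably hypomorphic.

1. Assay wild type, K164R, rad18Δ and rad18Δ K164R together, with pli1Δ to test SUMOylation. Other groups' findings are not uniform, so verify the expected pattern before paying for sequencing.
2. Record the onset of S phase and its subsequent progression as separate phenotypes.
3. Accept a phenotype as ubiquitylation-dependent only when rad18Δ and K164R both show it and combining them adds nothing. Slightly late entry should qualify. Classify K164R-only defects as allele effects, and take rad18Δ forward as the main strain.
4. Collect synchronous BrdU series through completion, defining G as dot-blot signal divided by the completed signal.
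5. Sequence BrdU immunoprecipitates. In bins of about 300 bp, calculate enrichment E as depth-normalised counts over unreplicated input. Local replication is E × G / E(full), where E(full) is that bin's fully replicated enrichment.
6. Fit each bin against G with a cumulative normal, and contrast rad18Δ with wild type at G = 0.25, 0.5 and 0.75. Matching progress exposes delays that bulk curves hide. Expect them in late regions between origins, with early origins spared.
7. Examine origin usage in hydroxyurea.
8. Test for reduced chromatin-bound PCNA late in S phase and for extra single-stranded gaps by labelled gap filling. Assay ubiquitylation in denaturing extracts, which preserve it.

The chapter will present PCNA retention for Okazaki fragment completion by Polδ as a model. It will also state that the basis of the allele's weakness is unknown, and that single deletions leave redundant or other modifications possible.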